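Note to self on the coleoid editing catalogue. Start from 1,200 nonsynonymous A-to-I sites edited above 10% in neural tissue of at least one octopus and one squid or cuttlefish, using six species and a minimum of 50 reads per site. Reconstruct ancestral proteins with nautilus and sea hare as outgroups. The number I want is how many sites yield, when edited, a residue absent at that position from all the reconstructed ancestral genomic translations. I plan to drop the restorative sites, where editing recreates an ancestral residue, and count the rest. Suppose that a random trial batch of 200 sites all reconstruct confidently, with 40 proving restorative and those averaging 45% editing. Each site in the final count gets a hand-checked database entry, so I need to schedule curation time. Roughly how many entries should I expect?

The trial leaves 160 of 200 sites as nonrestorative, which scales to 960 of 1,200. I need to be sure that what remains after the subtraction is really the category I want. A site is restorative if its edited residue matches a reconstructed ancestral residue, and I want those matching none. With the same ancestors used for both, these are complements. Uncertain reconstructions could form a third group, but none appeared in 200 random sites, so that group should be small.

These sites are shared between octopuses and squid or cuttlefish, so many were probably edited in their common ancestor, whose proteins would already have carried the edited residue. That would matter if I were claiming that the residue had never been made before. But my criterion concerns genomic translations, and an edited ancestral adenosine still counts as A there. Ancient editing doesn't remove those sites.

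Sequencing reads inosine as G, so could a genomic G be passing for editing? A polymorphism or a mismapped paralogue can do that, but it would have to recur at the same position in two deeply separated lineages. Ordinary sequencing error is also an unlikely source of more than 10% G among at least 50 reads in both. Conversely, a heavily edited transcript could put G into a consensus sequence and make a site look falsely restorative. That would require using RNA consensus in place of the genomic sequence I've specified, and nothing suggests that has happened.

The 45% editing level tells me what fraction of transcripts is changed at the restorative sites. It doesn't alter which residue editing produces, so it has no place in a count of entries. The coverage and editing thresholds limit what the catalogue represents, but apply equally to the trial and the remainder.

That leaves sampling error. The batch was random, and its 80% has a standard error of about three percentage points, so I'm roughly 95% confident of a final count between 900 and 1,020. I'll schedule curation for about 960 entries.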